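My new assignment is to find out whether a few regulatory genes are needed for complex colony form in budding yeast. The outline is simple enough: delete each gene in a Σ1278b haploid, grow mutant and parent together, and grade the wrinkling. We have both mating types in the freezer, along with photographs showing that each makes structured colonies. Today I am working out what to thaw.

I should choose by sequence, since appearance can hide a sensitized parent. If our pair is MLY40α and MLY41a, the α strain alone has a stop in RIM15 (1216G>T). It scarcely alters wrinkling until TPK2 or MGA1 is deleted, when a weak phenotype becomes strong. Even a perfectly matched parent would then mislead me. I will sequence RIM15 and build every knockout in an intact stock. I will also hold mating type constant, so that this lineage's slight, separate MATα reduction in complexity is never counted as a gene effect.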